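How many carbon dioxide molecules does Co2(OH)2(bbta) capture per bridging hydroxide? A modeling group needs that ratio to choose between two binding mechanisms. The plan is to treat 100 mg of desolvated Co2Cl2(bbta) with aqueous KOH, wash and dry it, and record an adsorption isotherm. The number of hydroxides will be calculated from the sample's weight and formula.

The hydroxide count assumes that everything weighed is framework. With framework mass fraction f, mass m and formula weight M, bridging hydroxides total 2fm/M moles, so an inert impurity lowers the apparent ratio by the factor f. KOH exchange can leave significant Co(OH)2, according to limited diffraction evidence, though labs' results differ. Largely avoid it with three 24-hour room-temperature soaks in 100 mL of fresh 1 M aqueous ammonia, then water washes. Check your dried powder by diffraction, expecting no Co(OH)2 peaks, and on that result calculate with f ≈ 1.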